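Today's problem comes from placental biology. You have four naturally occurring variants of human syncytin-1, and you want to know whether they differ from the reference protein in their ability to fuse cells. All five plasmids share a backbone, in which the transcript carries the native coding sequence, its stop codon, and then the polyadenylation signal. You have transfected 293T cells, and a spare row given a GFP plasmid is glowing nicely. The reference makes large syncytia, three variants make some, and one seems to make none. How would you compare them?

Most of you would stain the cells, measure the syncytia and rank the plasmids you already have. Here, that is the right thing to do.

When would I stop you? I would stop you if IRES-GFP followed each gene. That arrangement can make a weak fusogen appear inactive, even though its sequence is intact and the cells are green. The evidence is only qualitative and the mechanism is unsettled, but you would retest with the untagged gene expressed alone before believing a blank well. Now look at our transcripts. Each carries one native coding sequence, and the GFP is in another row. We already have the constructs we need, so let us get on with measuring.

First, set up four wells per construct for each time point, including the reference and empty vector. The reference tells you that the cells can fuse, and empty vector tells you how many multinucleated cells occur anyway.

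Second, fix all the constructs at the same times, say 18 and 48 hours. Stain nuclei and F-actin so that you can distinguish a shared cytoplasm from a crowd of neighbors.

Third, count syncytia over equal areas to obtain their frequency.

Fourth, for each construct that fuses cells, sample at least 30 syncytia across the four wells. Measure each one across in two directions, add the values and divide by two. That is its diameter.

Fifth, compare constructs with a Kruskal-Wallis test, followed by Dunn's test to see which ones differ. Grade activity using both frequency and size.

Finally, if that last variant still matches empty vector while the reference works, write that it gave no detectable fusion under these conditions. Your next experiment asks whether the cells make that protein and whether it gets to their surface.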